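In serial reaction time tasks that switch to a new repeating sequence with the same rules, anticipatory gaze can start shifting towards the new sequence within about two or three repetitions. It can start shifting back as quickly when the original returns. Subtracting neighbouring blocks' reaction time (RT) from the whole transfer block's may therefore understate the initial disruption. The timing is only descriptive, and the size of any RT bias isn't established.

Whenever performance recovers within a block, the block average understates the initial cost. A still-recovering return block also inflates the baseline, shrinking the contrast further.

Knowing the shared rules may help participants learn the new sequence quickly. Alternatively, they may just drop their old predictions and guess among the permitted locations, which could dilute the cost in rule-matched random blocks too.

The gaze shift occurs in young adults with 12-item second-order sequences, widely spaced locations and 500 ms between targets. Don't assume the same timing with shorter intervals or in clinical groups. By default, keep the whole-block score and add the following check, especially when comparing groups that may adapt at different speeds.

1. Plot median correct RT per repetition across the last training, transfer and return blocks. In the transfer and return blocks, subtract RT in the last two repetitions from RT in the first two. Then subtract the same difference in the last training block to allow for drift.
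2. If early trials are meaningfully slower, first try separate scores, though these aren't validated. Take initial cost as RT in the first two transfer repetitions minus RT in the last training block's first two. Use the corrected differences from step 1 for adaptation and recovery. If the return block serves as a baseline, omit repetitions until RT levels off.
3. Check split-half reliability before making an early window your primary measure. Short windows are noisy and may include surprise and some adaptation.

To distinguish old-sequence from new-sequence predictions, which RT cannot do, record the last region fixated in the blank 500 ms before each target and compare it with each sequence's next location. This requires an eye tracker and sequences that predict different locations, and misses covert anticipation. Examine gaze by repetition too, because pooling also dilutes it.

The whole-block score is right when you want average performance, or only need to show learning and the effect is already clear. It is also the more precise choice when well-estimated curves are flat. If your curves are too noisy to judge, keep it and note that it may understate the initial cost. If early trials are clearly slower and your question concerns initial disruption, report both scores and say whether your conclusion changes.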